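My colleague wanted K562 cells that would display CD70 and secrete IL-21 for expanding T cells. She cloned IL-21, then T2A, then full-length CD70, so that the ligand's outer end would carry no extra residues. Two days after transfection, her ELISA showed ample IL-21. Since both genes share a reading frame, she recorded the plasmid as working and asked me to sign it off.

I cannot approve it on the ELISA. CD70 has type II topology, and a ligand of that kind placed downstream of a secreted protein may be almost absent from the surface despite healthy secretion. That risk outweighs the appeal of a native C-terminus. She should build CD70–T2A–IL-21 as her default, retaining the CD70 anchor and the IL-21 signal peptide. The effect is not established for this pair, so she should stain unpermeabilized cells from both versions beside a separate-plasmid control and keep only a version that delivers both proteins.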